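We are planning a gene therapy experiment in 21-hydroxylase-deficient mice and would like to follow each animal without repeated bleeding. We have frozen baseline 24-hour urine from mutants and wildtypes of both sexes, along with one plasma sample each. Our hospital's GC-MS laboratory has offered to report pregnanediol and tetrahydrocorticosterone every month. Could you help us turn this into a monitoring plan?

A quick report on those two compounds could make successfully treated males look uncorrected, because urinary tetrahydrocorticosterone is undetectable even in wildtype males. It provides supporting evidence in females only. The report would also omit the marker demonstrated in both sexes, which is tetrahydroprogesterone with three additional hydroxyls, tentatively at positions 6, 11 and 16. Mice hydroxylate their excess progesterone further than human metabolism predicts.

1. Request full scans of your baseline urine, and compare genotypes within each sex, keeping peaks that have no library match.
2. Seek a mutant-enriched compound consistent with C21H34O5. Its methyloxime-trimethylsilyl derivative has a calculated mass of 683, with fragments expected at m/z 652 and 562.
3. Exclude tetrahydrocortisol, an isomer, using the whole spectrum and retention index.
4. Select quantifier and qualifier ions from your spectrum, treating results as semiquantitative without an authentic standard.
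5. Set cutoffs for each sex and test them in independent genotyped animals.

This marker's response to treatment has not been established, so check it against plasma progesterone after dosing before you give up blood sampling.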